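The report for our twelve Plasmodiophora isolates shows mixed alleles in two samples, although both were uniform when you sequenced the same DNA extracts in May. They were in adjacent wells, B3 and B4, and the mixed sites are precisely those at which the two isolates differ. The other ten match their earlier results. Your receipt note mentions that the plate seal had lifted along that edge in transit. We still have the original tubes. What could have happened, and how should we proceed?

Most likely, liquid passed between B3 and B4 when the seal lifted. The clean May results and the pattern of mixed sites both point to cross-contamination, although a pipetting error at either end could look the same.

1. Please disregard those two results. The other ten can stand.
2. Send fresh aliquots from both original tubes, at the same volume and concentration as before, in separate screw-cap tubes.
3. We'll resequence them in well-separated positions with a blank. Uniform results would confirm that the mixing happened after the DNA left your tubes.
4. If they are still mixed, the stocks may have been contaminated since May, so re-extract from the stored galls or spores.

For future plates, use heat seals or strip caps and ship frozen.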